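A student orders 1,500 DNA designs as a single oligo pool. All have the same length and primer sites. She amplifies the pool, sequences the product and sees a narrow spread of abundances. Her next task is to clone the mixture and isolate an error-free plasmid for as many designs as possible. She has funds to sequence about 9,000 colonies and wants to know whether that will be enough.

Question 1. Can she answer by simulating 9,000 draws from her existing reads?

Answer. That gives only a best case. Ligation, transformation and plating can together alter abundances more than PCR does, and shared lengths and ends offer no guarantee. The simulation may exceed real recovery by ten to several tens of percentage points, so she should be prepared to get only half the designs. This is a rough precaution from sparse evidence. The cause is unsettled and some pools stay even, so she must check her own.

Question 2. What should she measure and calculate?

Answer. She needs the frequencies among the colonies themselves. She first confirms that independent transformants far exceed 9,000, keeping outgrowth short so that siblings do not inflate the count. She scrapes representative plates with many more colonies than she will pick, sequences the plasmids with minimal amplification, and keeps the remaining plates for picking. With both datasets downsampled to the same count, poor correlation, lost designs and a raised Gini coefficient reveal skew.

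She also sequences a few dozen clones individually. These are too few to show coverage, but they estimate u, the share of picks giving a pure, readable clone, and q, the share of those that are perfect. Taking p as each design's share of the scrape, she averages 1 − (1 − u·p·q)^N over all 1,500 designs, including undetected ones as zeros. She chooses the number of picks, N, from this curve.

Question 3. If the curve flattens short of her goal, should she triple the picking?

Answer. No. Designs depleted during cloning are rare or absent on her plates, so she would mainly collect repeats. She should reclone independently or have the missing designs made as a smaller pool. She should also pick in batches, graph distinct perfect designs against colonies picked, and lower her forecast if discoveries lag. She stops once remaking a design is cheaper than finding it.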